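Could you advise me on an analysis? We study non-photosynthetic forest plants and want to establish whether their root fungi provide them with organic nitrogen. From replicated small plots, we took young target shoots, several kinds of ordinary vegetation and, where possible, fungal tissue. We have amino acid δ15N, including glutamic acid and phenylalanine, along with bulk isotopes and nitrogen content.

Build the analysis around two separate enrichments. Phenylalanine (Phe) is no fixed baseline in these plants: expect it to finish something like 10–20‰ higher than in the fungus. Glutamic acid (Glu), already raised by the fungus, moves very little. Any index based on Glu − Phe can consequently make a fungus-fed plant appear self-sufficient.

Start by averaging the autotrophs in each plot and deducting that average from the target, once for Glu and once for Phe. Next, deduct the fungal values from the target in the same way. A positive case needs both amino acids well above the variation among autotrophs, plus a bigger rise from the fungus in Phe than in Glu. Against autotrophs, either may be the larger.

Keep organs and stages consistent, as older, woody stalks may read several per mil high. Since few plant–fungus pairs underpin this approach, see whether your bulk δ13C, δ15N and nitrogen contents tell the same story. Describe agreement as support for uptake. Proof takes tracers, and these values reveal neither carbon supply nor degree of dependence.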